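A falling nuclear count looks like straightforward cell loss. Yet after heavy dosing with the inhibitor FDI-6, many cells persist without any nucleus detectable by the dye Hoechst. The reason is unknown, and counting software simply skips them.

A dark cell in a culture carrying a fluorescent reporter virus is equally easy to misread. It may be dying of advanced infection and have lost its glow, yet be scored as uninfected. In each case, strongly affected cells shed their identifying signal.

**Exercise**

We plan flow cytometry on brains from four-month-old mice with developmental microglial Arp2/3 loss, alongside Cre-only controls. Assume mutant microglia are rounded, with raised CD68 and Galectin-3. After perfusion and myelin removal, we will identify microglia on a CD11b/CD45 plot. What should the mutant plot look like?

**Solution**

The axes used to recognise these cells also depend on their condition, so altered cells may slip from view. CD11b corresponds to the dye or the glow. Looking only among bright events could undercount microglia and miss the most changed.

Analogy cannot supply the actual pattern, which comes from one knockout model and remains unexplained. Sketch two populations in the CD45-low band, one near controls and one markedly lower on CD11b. Reactive histology does not justify drawing a CD45 rise. To test the sketch, gate live CD45-positive singlets, exclude CD3, CD19, Ly6C and Ly6G, and locate CD11b background with a fluorescence-minus-one control. Report low/(low + high) per mouse, with both markers' intensities in each gate.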